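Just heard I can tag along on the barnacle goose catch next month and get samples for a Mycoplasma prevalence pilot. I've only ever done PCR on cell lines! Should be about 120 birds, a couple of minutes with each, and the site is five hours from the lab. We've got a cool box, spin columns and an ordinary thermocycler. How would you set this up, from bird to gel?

I'd take one cloacal swab per bird into lysis buffer, extract on your columns and run a genus 16S PCR. Healthy wild geese carry mycoplasmas mainly in the cloaca, so throat swabs alone can miss most carriers. Confirm now that the permits cover swabbing, and arrange training and avian influenza precautions.

Prelabel 170 tubes containing about 400 µl of your kit's lysis buffer. While someone holds the bird, gently insert a fine flocked swab 1 to 2 cm into the vent, rotate it against the lining for five seconds and snap it into the tube. Record ring number, age and sex, and take an air blank every 20 birds. The site preference is less certain for barnacle geese, so add a separate throat swab from about 30 if time allows, and report each site separately.

Transport on ice packs, then freeze that day. Dry swabs kept cold also work if frozen that day, but culture would need Mycoplasma transport medium.

Digest with proteinase K at 56 °C for an hour and elute in 50 µl, including a blank per batch. Use 2 µl in a 25 µl hot-start reaction with the published GPO-3 and MGSO primers at 0.4 µM. Start with 35 cycles of 94, 55 and 72 °C, 30 seconds each, with positive and water controls. Expect about 270 bp on a 2% gel.

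Faeces can inhibit PCR, so include an internal amplification control, check negatives with an avian housekeeping PCR and retry failures at 1:10. Test positives with species-specific PCRs, starting with M. anserisalpingitidis, and sequence unidentified ones, which may be unnamed mycoplasmas or related bacteria. Rehearse everything on a few poultry swabs first.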